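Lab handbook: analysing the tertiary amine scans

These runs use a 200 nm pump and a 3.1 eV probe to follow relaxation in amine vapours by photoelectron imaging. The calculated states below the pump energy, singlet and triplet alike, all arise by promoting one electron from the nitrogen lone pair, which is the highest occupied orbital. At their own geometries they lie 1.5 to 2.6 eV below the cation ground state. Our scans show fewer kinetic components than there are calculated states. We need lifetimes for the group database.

1. Confirm the origin of the hole. A slow step can vanish from photoelectron data when an intermediate has a deep hole and ionizes mainly to a cation state above the probe's reach. All these states share the lone-pair hole, so they all correlate with the cation ground state.

2. Record the energy margin. Subtracting the binding energies from 3.1 eV leaves electrons with 0.5 to 1.6 eV. Every channel is open, so there is no reason to arrange a higher-energy probe or an absorption experiment.

3. Subtract the pump-only and probe-only backgrounds, then integrate each band separately. This keeps a rise in one band from cancelling a decay in another.

4. Fit the smallest adequate sequential model, convolved with the measured instrument response. Matching decay and rise times support transfer between states.

5. Treat the remaining states as short-lived, overlapped or bypassed, since the probe has enough energy to ionize them.

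6. Enter the resolved lifetimes with their uncertainties and the response width, so that later users know the time resolution.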